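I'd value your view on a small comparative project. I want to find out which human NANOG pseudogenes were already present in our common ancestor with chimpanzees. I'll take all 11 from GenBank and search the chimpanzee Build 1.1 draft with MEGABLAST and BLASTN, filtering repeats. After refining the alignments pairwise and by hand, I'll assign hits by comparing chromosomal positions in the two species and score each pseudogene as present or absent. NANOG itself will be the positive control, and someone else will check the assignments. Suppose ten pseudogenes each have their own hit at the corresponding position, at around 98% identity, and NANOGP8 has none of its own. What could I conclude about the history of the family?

I'll start with the ten hits. Independent insertions of the same sequence at corresponding positions are very improbable, and 98% identity is about what I'd expect for neutral human and chimpanzee orthologues. Confusing one family member with another is little worry when each has its own hit in its own place.

The missing one needs more thought, since NANOGP8 could lie in a gap, and finding NANOG doesn't show that a different locus was sequenced. The draft covers most of the genome, so I'd put the chance of entirely missing a particular short locus at roughly a few percent. Across eleven loci, one miss wouldn't be remarkable. But NANOGP8 has independent signs of being the youngest copy: it retains an intact reading frame and is roughly 99.5% identical to human NANOG. A neutral copy predating the split should usually differ from its parent by at least the 1 to 2% separating the species. A gap explanation needs both an unusually unchanged old copy and a gap falling on that very copy, which I find unlikely. Deletion in chimpanzees requires a similar coincidence.

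I can also check this with the alignments already planned, by looking at where the unique sequence flanking human NANOGP8 maps. Continuous chimpanzee sequence across an empty insertion site would settle it, while a run of Ns would call for the raw reads or a PCR across the site.

So I'd conclude that ten pseudogenes were already present in the common ancestor, and that NANOGP8 most likely arose by retrotransposition on the human lineage after the split, roughly six million years ago. Most of the family's expansion is therefore older than that split, with one recent addition. I'd report the flanking alignment alongside the absence, and I wouldn't infer the order of the ten older copies from presence alone.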